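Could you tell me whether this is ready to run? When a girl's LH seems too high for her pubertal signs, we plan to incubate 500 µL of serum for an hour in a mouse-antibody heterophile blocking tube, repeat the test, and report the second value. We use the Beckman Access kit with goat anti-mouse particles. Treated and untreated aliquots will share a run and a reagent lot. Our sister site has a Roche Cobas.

Drift between runs would be most people's concern, but measuring the pair together deals with it.

What stops me signing off is that your treatment adds a substance for which the kit contains a binder. Whenever a remedy can act on the test as well as on the specimen, the second reading may be less trustworthy than the first.

In your case the tube supplies mouse antibodies, and the particles carry antibodies against them. That pairing is the probable, though unproven, reason for false increases on this assay. A prepubertal girl could be given a pubertal LH, labelled as corrected, and be sent for needless investigation.

Expect an erratic upward tail. Most sera change little, but perhaps a quarter at least double, and some rise about 40-fold, although their Roche results barely shift.

Please make untreated serum on the Cobas your first step. If you still want the tubes, evaluate treated and untreated aliquots on both analysers, with several interference-free controls. Flag changes above about 2.8 times your replicate CV, which means 14% for a CV of 5%. A fall into agreement with Roche, allowing for the usual platform bias, suggests real interference. A rise on Beckman alone suggests an artifact and must never be reported as corrected LH. Keep pursuing discordant untreated results whatever blocking shows.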